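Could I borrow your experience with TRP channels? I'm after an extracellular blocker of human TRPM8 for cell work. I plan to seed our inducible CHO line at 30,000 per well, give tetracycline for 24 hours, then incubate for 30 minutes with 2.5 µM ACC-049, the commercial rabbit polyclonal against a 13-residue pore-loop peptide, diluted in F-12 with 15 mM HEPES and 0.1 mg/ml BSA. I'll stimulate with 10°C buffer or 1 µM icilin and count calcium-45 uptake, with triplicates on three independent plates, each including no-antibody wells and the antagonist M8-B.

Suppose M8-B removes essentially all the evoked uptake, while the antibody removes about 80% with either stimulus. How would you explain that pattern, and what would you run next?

Cold and icilin activate TRPM8 in different ways, so equal inhibition points to something they share, such as the pore. M8-B shows that the uptake depends on TRPM8, but not that the antibody acts there directly.

The main alternative is the antibody's formulation. At 2.5 µM you have about 0.38 mg/ml IgG, so a stock near 1 mg/ml would supply over a third of the incubation volume. If it contains 0.05% azide, the cells would see roughly 3 mM, which your no-antibody wells lack. That could reduce ATP or mitochondrial calcium accumulation with either stimulus. However, CHO cells in glucose-containing F-12 can rely heavily on glycolysis, so an 80% loss after 30 minutes is more than I'd expect. Carrier albumin could bind some icilin, but that wouldn't explain the cold result.

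Bivalent IgG could also cross-link channels and cause internalisation. It would have to clear most of them within half an hour, which is possible but less likely than inhibition in place, given an epitope beside the pore.

My reading would be that the antibody binds the outer pore and hinders opening or permeation. The remaining 20% probably reflects incomplete occupancy or partial inhibition of bound channels, and M8-B argues against a separate entry route. Next, I'd run a concentration series with buffer-exchanged antibody, alongside matched vehicle, nonimmune rabbit IgG and antibody preabsorbed with its peptide. Specific block should survive buffer exchange and disappear with preabsorption. A curve approaching full inhibition would indicate that 2.5 µM was subsaturating, while a plateau near 80% would suggest partial efficacy. Then test menthol, check selectivity against TRPV1 or TRPA1, and use patch clamp with surface staining to separate channel inhibition from removal.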